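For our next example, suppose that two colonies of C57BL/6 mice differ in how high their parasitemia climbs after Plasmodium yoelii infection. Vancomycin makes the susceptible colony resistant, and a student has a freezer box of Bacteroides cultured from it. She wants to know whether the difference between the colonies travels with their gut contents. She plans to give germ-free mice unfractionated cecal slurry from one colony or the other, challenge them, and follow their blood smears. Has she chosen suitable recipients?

A mouse that responds to an entire gut community can still fail to respond to one active member of it. You see this in the very infection we are discussing. A Bacteroides isolate can do nothing to parasite burden in germ-free mice, yet raise it in susceptible-colony mice that vancomycin has made resistant. So when you are hunting for individual contributors, and a drug both removes the trait and depletes your candidates, you begin with treated mice from the affected colony.

Now look at what goes into this student's syringe. It is the whole slurry. The freezer box plays no part in her experiment, and she will not be accepting or rejecting any isolate. Whatever makes single strains fail in germ-free mice, whole cecal contents do transfer susceptibility to them. They also have no resident bacteria to compete with the donor's or to confuse the interpretation. Antibiotic-treated recipients would bring survivors of their own and make her question harder to answer.

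She should therefore run the ordinary transfer. She collects cecal contents from several donors in each colony and prepares them in the same way, keeping exposure to air brief. She assigns germ-free mice, matched for age and sex, at random to the donors. She houses the groups separately, with several cages for each, because cage mates share microbes. She gives both communities the same time to establish and checks fecal samples to confirm that they have. Then she challenges all the recipients together, alongside mice from the two original colonies, and has the smears read blind.

Finally, she compares parasitemia over the course of infection, allowing for donor and cage. If each set of recipients resembles its donor colony, the difference travels with the gut contents. That is exactly what she asked, so she should order the germ-free mice and go ahead.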